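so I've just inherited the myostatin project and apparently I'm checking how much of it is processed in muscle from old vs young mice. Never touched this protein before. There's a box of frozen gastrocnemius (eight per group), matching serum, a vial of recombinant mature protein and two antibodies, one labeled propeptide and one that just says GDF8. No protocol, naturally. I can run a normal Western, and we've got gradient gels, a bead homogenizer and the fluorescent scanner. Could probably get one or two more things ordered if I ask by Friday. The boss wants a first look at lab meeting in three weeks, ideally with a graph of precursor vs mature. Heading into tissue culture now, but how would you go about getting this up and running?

I'd spend week one validating the antibodies, week two running the sixteen muscles, and keep week three for repeats. Myostatin is scarce and its antibodies often show convincing nonspecific bands, so identifying them is the main job.

On reducing gels, expect precursor near 50 kDa, propeptide at 35 to 40 kDa and mature monomer at 12.5 kDa (about 25 kDa as the unreduced dimer). Look up the GDF8 antibody's immunogen, since it must recognize the mature domain to show both precursor and mature. It may also detect GDF11.

- By Friday, order a knockout-validated mature-domain antibody if yours isn't one, and 0.2 µm low-fluorescence PVDF if needed. Try to borrow knockout muscle, your best negative control.
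- Powder each muscle frozen, since fiber types vary by region. Bead homogenize 30 mg in 300 µl cold RIPA with protease inhibitors, spin at 14,000 g for 15 minutes, and run a BCA.
- Pilot 25 and 50 µg of pooled lysate beside 0.1, 1 and 10 ng recombinant, heated with 100 mM DTT. Include lysate spiked with recombinant and a secondary-only strip, because mouse IgG runs at 50 and 25 kDa.
- Keep the dye front on the gel, wet transfer in 20% methanol at 100 V for 45 to 60 minutes, and stain for total protein. Start with primaries at 1:1,000 overnight at 4°C. Both should recognize a true precursor band.
- Run four young and four old per gel, plus a shared pool. Plot precursor and mature normalized to total protein, and their ratio, with one dot per mouse.

If the spike shows up but endogenous mature doesn't, report it as below detection and plot propeptide to precursor as a provisional processing index.

Save the serum for a GDF8 ELISA with acid activation, which measures total circulating myostatin. At lab meeting, mention that cleaved myostatin stays latent while bound to its propeptide, so processing doesn't establish activity.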